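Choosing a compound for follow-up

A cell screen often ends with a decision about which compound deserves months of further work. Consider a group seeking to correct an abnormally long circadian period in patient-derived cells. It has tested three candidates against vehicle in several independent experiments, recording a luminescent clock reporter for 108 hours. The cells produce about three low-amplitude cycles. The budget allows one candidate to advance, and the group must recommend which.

The recommendation depends on the sign of each period change, since a compound that lengthens the period would worsen the defect. Sorting candidates by a single fitted value is unsafe here. When weak cycles vary in shape, different estimators can classify one compound as both a significant shortener and a significant lengthener. Direction must therefore be established before ranking.

First, prepare the records. Exclude spikes and the initial 12 hours, detrend with a centered 24-hour moving average, and smooth across three hours. Restrict all period measurements to hours 24 through 96.

Second, tabulate the proportion of rhythmic wells in each group. A well qualifies if, after exponential detrending of its raw signal, its circadian spectral peak significantly exceeds a 1/frequency² background. Poorly rhythmic vehicle wells undermine every comparison.

Third, derive five separate periods for each well. One is τ in the model y = A·exp(−kt)·cos(2πt/τ + φ). The remainder are the mean repeat times of peaks, troughs, rising mean-crossings, and falling mean-crossings.

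Fourth, plot by group each well's coefficient of variation, which is the standard deviation of those periods divided by their mean. A value near 10% represents more than two hours of disagreement, although no validated threshold exists.

Fifth, compare each candidate with vehicle under each estimator, using 10,000 within-experiment label permutations. Apply a Bonferroni correction across the fifteen tests.

Finally, and most importantly, classify each candidate from its full set of differences. Five shifts toward shorter periods support shortening, reported as a range, even when some lack significance. A shift under only one estimator makes a tentative lead. Significant shifts in opposite directions mean that the effect is unresolved, however attractive their average appears.

Rank only the consistent shorteners, and postpone the choice if there are none. Because agreement does not prove accuracy, and the frequency of such conflicts is poorly known, confirm the leading candidate with a second reporter or a longer recording before committing the budget.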